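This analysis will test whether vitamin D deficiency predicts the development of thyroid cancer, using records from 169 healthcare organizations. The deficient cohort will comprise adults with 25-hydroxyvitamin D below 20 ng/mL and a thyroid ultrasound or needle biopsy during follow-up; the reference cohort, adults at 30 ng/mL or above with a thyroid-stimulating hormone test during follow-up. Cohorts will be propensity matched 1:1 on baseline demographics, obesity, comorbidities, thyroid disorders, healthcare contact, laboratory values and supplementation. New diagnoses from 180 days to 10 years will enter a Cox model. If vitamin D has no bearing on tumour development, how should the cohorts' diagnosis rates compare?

Let's ask what our readout responds to. A recorded diagnosis needs both a tumour and someone looking for it. Small, silent thyroid cancers are common, and ultrasound followed by biopsy is how they are found.

Now we remove any effect of vitamin D and look at who qualifies. Every deficient patient has had a scan or biopsy, often because of a suspected nodule. Reference patients need only a routine blood test, which does not detect tumours, and most will never be imaged. We have selected one cohort for being on the path to diagnosis.

Could that be too small to matter? Roughly 5 to 10% of biopsied nodules are malignant, whereas ordinary adult incidence is roughly 0.1 to 0.2% per decade. Even a 1% yield across our scanned cohort would give a severalfold excess. Baseline matching cannot balance procedures required afterwards, and the 180-day lag leaves all later work-ups in place.

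So we should expect substantially more diagnoses in the deficient cohort, plausibly several times as many, even if vitamin D does nothing. We should define both cohorts using identical criteria at baseline, drop the follow-up testing requirements, and then compare imaging rates and tumour size at diagnosis to assess any remaining detection bias.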